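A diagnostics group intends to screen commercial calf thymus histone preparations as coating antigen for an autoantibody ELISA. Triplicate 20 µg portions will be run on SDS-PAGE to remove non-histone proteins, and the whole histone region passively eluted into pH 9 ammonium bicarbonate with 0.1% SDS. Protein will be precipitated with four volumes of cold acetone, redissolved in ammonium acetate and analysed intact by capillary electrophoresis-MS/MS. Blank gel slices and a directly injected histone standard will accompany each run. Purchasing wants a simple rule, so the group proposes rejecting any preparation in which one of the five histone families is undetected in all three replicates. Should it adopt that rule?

The rule assumes that all five families have a comparable chance of getting from the bottle to the detector, and histones are less alike than their shared name suggests. H1 is lysine-rich and very soluble, while H3 and H4 are more hydrophobic and prone to aggregation. Those differences can matter at each of the recovery steps.

Cutting the whole histone region should avoid simply leaving a family outside the slice, provided it includes the slower-running H1. Twenty micrograms is ample for this detection method if recovery is reasonable, and the blank slices will reveal contamination. But passive elution asks very basic proteins to leave a gel with only a little SDS to keep them soluble. Acetone precipitation then removes much of that detergent, and the pellet must dissolve in ammonium acetate, a mild solvent. Some families could come back readily while others remain in the gel, in the pellet or on the tube. Residual SDS could further suppress whichever signals are already weak. I would suspect H3 and H4 particularly, though the chemistry alone cannot establish which, if any, would vanish.

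The directly injected standard skips all of this. It shows that the instrument can see each family, but says nothing about whether the preparation delivers it. Nor does requiring three misses protect you, because a loss caused by a protein's own properties will recur in every replicate. You could end up rejecting good material from every supplier, even though the ELISA plate would be coated with antigen that had never undergone these steps.

The group should hold off adopting the rule and first put 20 µg of a standard known to contain all five families, in realistic proportions, through the entire procedure in triplicate. If all five appear comfortably above the detection limit each time, the rule is reasonable. If any drops out or is marginal, abandon gel recovery for this purchasing decision and assess the preparations without it, by desalting and injecting them directly.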